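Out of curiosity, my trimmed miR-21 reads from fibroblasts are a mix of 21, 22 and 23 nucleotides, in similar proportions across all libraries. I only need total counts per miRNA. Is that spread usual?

Yes, that's usual. These are isomiRs, which arise mostly from slightly variable Drosha and Dicer cleavage and from trimming or tailing at the 3' end. miR-21 commonly has plenty of both the 22 and 23 nucleotide forms, and similar proportions across libraries suggest consistent preparation.

For total counts, sum all the lengths assigned to each mature miRNA, keeping the 5p and 3p arms separate. Just make sure your counting allows two or three nucleotides of variation at the 3' end, as the miRDeep2 quantifier does by default, because exact matching to the mature reference would discard real reads.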